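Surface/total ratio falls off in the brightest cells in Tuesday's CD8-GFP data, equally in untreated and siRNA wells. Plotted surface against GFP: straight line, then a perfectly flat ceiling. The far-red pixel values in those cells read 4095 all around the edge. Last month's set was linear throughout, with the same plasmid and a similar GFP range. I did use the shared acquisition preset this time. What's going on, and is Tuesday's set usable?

Your far-red channel is saturated. A value of 4095 is the maximum in a 12-bit image, so the surface signal is clipped while GFP keeps rising, and the ratio falls regardless of treatment. The shared preset almost certainly uses more exposure, gain or laser power than you did last month. Comparing the metadata from the two sets should confirm that.

Tuesday's set is probably usable for the dim and moderately bright cells. Go back to the raw images and flag every cell with pixels at 4095 in its measured region. Then choose a GFP cutoff below the point where those cells start appearing, and apply it to every well. This will be somewhat below the visible bend, because the edges clip before the cell average flattens. Don't simply drop the saturated cells, as that preferentially removes the best exporters and could shrink your siRNA effect.

If you retain a reasonable number, say 50 to 100 cells per condition, and the plot is linear, analyze those and report the cutoff. For comparison with last month, normalize each set to its own untreated control and use a comparable expression range, since the raw ratios will differ with the settings. The clipped values themselves can't be recovered.

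If your siRNA only partly reduces ER export capacity, its effect may show mainly under heavy cargo load, so you would need the bright cells before calling a weak result negative. If too few cells survive, or you need the high expressers, reimage the samples, provided they were fixed and have been kept cold and dark. Load last month's settings and check the brightest untreated cells with the saturation indicator on. Aim for peak values around 3000, check GFP too, and then hold the settings constant across all wells. You only need to repeat the experiment if those samples are gone or have deteriorated.

Save the settings as your own preset, and add each cell's maximum pixel value to your analysis output so that any clipping shows up straight away.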